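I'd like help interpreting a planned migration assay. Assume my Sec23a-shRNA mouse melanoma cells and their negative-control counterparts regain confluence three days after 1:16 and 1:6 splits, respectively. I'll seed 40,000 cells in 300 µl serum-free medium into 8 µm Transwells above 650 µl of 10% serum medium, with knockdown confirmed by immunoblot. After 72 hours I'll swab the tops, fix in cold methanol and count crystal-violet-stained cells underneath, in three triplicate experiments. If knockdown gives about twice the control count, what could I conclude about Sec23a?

Your split ratios matter here. Assuming similar cell densities at confluence, knockdown cells expand about 16-fold in three days and controls about 6-fold, giving doubling times of roughly 18 and 28 hours. Over a 72-hour assay, growth alone could therefore produce about a 2.7-fold difference, more than the one you expect.

Would the serum-free upper chamber prevent that? It may slow division at first, but serum diffuses through the membrane, and cells that have crossed sit directly in it. About two days of growth at those rates would give a twofold difference with identical migration. Replicates would reproduce that bias, and the immunoblot only confirms the knockdown.

To separate the two, shorten the assay to about 12 hours or block division with a mitomycin C dose that leaves both lines viable. Count parallel wells over the same period to check that total numbers stay matched.

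As designed, you could conclude that knockdown yields more cells beneath the membrane, but not that Sec23a restrains migration, because faster proliferation could explain the whole effect.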